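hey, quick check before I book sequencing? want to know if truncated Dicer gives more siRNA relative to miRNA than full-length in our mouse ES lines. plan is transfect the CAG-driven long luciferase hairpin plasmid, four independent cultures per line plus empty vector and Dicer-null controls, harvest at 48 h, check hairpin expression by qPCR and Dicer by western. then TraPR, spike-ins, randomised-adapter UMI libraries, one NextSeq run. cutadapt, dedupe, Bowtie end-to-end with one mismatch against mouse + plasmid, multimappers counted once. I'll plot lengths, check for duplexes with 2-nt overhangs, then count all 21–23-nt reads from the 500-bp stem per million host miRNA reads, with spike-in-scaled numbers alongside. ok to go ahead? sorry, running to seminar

The main thing to size up is whether hairpin breakdown could rival real siRNA in your count. CAG drives plenty of transcript, and full-length Dicer processes long duplexes poorly, so in total RNA, random 21–23-nt fragments could swamp the signal. However, TraPR enriches Argonaute-loaded RNA and holds back free fragments. We also have the length profile, overhang signature and Dicer-null cells to expose residual background, so counting all stem reads in that window is reasonable.

Next we can check depth. Roughly 400 million reads across about twenty libraries gives twenty million each. Even if siRNAs make up only 0.01 percent, we get around 2,000 reads per library before deduplication, which is ample for a total across the stem. At the other extreme, one abundant miRNA sequence might contribute a million molecules and exhaust a small barcode pool. Taking your UMI to be a typical ten to twelve bases, with randomised adapter bases adding diversity, we have many millions of combinations, so compression should be small.

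The denominator could also move biologically, because truncation may alter miRNA processing, or siRNAs may compete for limited Argonaute. Your question is explicitly about siRNA relative to miRNA, though, and the spike-in numbers will help show which side moved. They also provide a usable scale for the null cells, where miRNAs largely disappear. Large differences in hairpin supply or Dicer abundance should show in the qPCR and western.

Finally, each stem read can align to both arms of the inverted repeat, but counting multimappers once avoids losing or doubling it. Empty vector reveals host reads misassigned to the stem. Harvesting at 48 hours allows ample time for expression and loading, while dividing cells should still retain useful signal.

I am fairly confident that the risk of a misleading ratio is low, because the purification and controls cover the plausible problems. Go ahead and book the sequencing as planned.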